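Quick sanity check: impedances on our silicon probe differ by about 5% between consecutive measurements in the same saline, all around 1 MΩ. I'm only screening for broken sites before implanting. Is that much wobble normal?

Yes, 5% between consecutive readings at around 1 MΩ is normal, and it won't affect your screening. The interface between metal and saline shifts a little as it wets, and the tiny test current makes the measurement sensitive to electrical pickup. If 1 MΩ is roughly what the manufacturer's sheet lists at the same frequency, usually 1 kHz, go ahead.

Broken sites generally differ severalfold. As a rule of thumb, I'd flag anything above two or three times the probe's median, or below about a third of it. Open connections typically read many megohms, while very low values suggest a short or damaged insulation. Two sites that both read about half the usual value may be shorted together. Taking the median of three sweeps after five to ten minutes of soaking is plenty.

If a site reads high, dip the shank in deionised water, return it to the saline and measure again, since a bubble or residue can mimic a break. If a whole block reads high, reseat the headstage, and if every site does, check the reference wire. For a site that stays borderline, record a minute in saline and compare its noise with that of its neighbours. A few bad sites are rarely a reason to reject a probe unless they sit at the depth you need. Just leave them out of referencing and sorting.

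When you finish, rinse with deionised water before salt dries on the sites, and save the values by channel. Expect higher readings once the probe is in tissue.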